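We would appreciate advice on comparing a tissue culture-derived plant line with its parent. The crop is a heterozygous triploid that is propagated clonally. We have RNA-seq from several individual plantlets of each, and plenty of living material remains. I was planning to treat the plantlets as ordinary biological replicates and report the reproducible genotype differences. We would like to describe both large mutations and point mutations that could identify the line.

Use replicate agreement for point markers, but search for large events one plantlet at a time. Members of a cultured line may carry different deletions or mixtures of mutant and normal cells. A single plantlet without a clear loss can remove the line's predominant deletion from a consensus, while pooled reads can make the region look heterozygous.

1. Define the reference set as sites heterozygous in every parental replicate, initially requiring more than 10 reads overall and more than five per allele.
2. Plot each derived sample's losses along the chromosomes wherever coverage is adequate. This is the decisive step. Trust signals supported by adjacent genes, and examine short runs as well as wide windows. Estimate background only from comparisons among parental samples.
3. Inspect the heterozygous sites left in each run, including those discarded by SNP-cluster filters. Losing one copy makes them fewer and shifts them from 1/3 or 2/3 to 1/2.
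4. Admit incomplete losses. An allele unique to the deleted copy is expected at about (1−f)/(3−f), where f is the proportion of affected cells. Record regions as shared or sample-specific, and pursue both.
5. Sequence a couple of sites per region in genomic DNA to rule out allele-specific expression. Confirm copy number with DNA depth or digital PCR.
6. Genotype dozens of plantlets for prevalence and several organs per plant for chimerism, always beside the parent. Do not insist on complete loss in shoots.
7. List point markers separately. Require them in every replicate, preferably three or more from different batches, and exclude any found in related cultivars. Validate them in independent plants.

How often lines vary internally is not well established, and your individual plots and plant survey will show whether yours does. This analysis misses unexpressed and homozygous regions, gives only approximate boundaries, and cannot show that a mutation causes a trait.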